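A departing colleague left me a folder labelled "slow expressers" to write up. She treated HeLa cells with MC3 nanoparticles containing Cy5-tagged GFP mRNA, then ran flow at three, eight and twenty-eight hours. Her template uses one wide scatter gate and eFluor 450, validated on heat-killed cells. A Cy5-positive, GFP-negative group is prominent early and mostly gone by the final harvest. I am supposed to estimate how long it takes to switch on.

What catches my eye is that viability rests on eFluor 450, checked only against heat-killed cells. That does not show it detects nanoparticle damage, where it may catch only half. The missed cells would contain Cy5 and barely any GFP, exactly like her slow group. Their disappearance could be cell loss.

Before fitting any lag, I'll project that group onto singlet scatter at each harvest. Does it sit at lower forward scatter than untreated cells, with similar side scatter?

Next I'll repeat the series with absolute counts. Unfixed aliquots get propidium iodide at 5 µg/mL plus titrated Annexin V in calcium-containing binding buffer. After 15–30 minutes in the dark at room temperature, I'll top up with buffer and acquire, skipping the wash. Evidence for the dye's shortfall is limited to HeLa at 1:2,500, so I'll test her dilution alongside.

If the group is shifted and stain-positive, I'll describe it as damaged, with its own frequency, uptake and expression. I'll estimate a delay only for unstained cells in the main population.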